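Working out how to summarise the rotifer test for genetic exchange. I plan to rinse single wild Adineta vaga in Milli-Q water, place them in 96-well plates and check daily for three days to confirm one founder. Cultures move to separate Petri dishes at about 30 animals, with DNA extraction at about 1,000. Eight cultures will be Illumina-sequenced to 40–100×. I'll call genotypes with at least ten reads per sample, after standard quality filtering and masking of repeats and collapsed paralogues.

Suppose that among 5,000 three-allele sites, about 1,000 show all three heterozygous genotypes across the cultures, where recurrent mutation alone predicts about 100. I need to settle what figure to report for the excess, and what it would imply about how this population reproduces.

Let's draw A/B, A/C and B/C. A clonal lineage needs a repeated or reverse mutation to produce all three, whereas exchange simply combines existing alleles. Gene conversion between alleles makes sites homozygous, so it cannot complete the triangle by itself.

If we wrongly announced exchange, what would our controls have missed? One candidate is a second clone entering a culture after the founder check, so that pooled DNA looks heterozygous. But it would need to contribute roughly a fifth or more of the reads to produce convincing calls. One stray among 30 animals contributes about 3%, and later arrivals contribute less. Rinsed, verified single founders and separate dishes make this unlikely. We can confirm it in the existing reads, where heterozygotes should centre on 50:50 and the pattern should not depend on one culture.

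Could we have underestimated recurrent mutation or retained paralogues? Hotspots might raise the expectation somewhat, but we need it to be tenfold higher. After masking, residual mapping errors are also unlikely to supply 900 sites.

So we report 20% observed against 2% expected: a tenfold enrichment, or about 900 excess sites, amounting to 18% of three-allele sites. We get the interval by resampling contigs, since nearby sites share history. This is strong evidence of genetic exchange between lineages and against strictly clonal descent. It does not distinguish meiotic sex from horizontal transfer between individuals, and the 18% is not a frequency of sexual reproduction.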